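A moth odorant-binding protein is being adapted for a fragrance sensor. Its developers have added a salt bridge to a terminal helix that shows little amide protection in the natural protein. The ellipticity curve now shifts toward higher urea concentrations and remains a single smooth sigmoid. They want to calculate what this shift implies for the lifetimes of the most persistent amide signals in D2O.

Write the helical signal as θ = a·f_terminal + b·f_core, where each f is a folded fraction. Overlapping transitions merge, so raising f_terminal alone can increase the fitted stability.

For core amides under EX2 conditions, however, k_observed ≈ K_open·k_intrinsic. Defining PF = k_intrinsic/k_observed gives ΔΔG_global = RT ln(PF_variant/PF_parent).

If the terminal helix is usually open already, modestly stabilizing it barely changes K_open. Therefore expect similar core lifetimes, with exp(ΔΔG_CD/RT) a probable upper limit on their ratio. This model remains unproven, so check whether protection rises more beside the salt bridge.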